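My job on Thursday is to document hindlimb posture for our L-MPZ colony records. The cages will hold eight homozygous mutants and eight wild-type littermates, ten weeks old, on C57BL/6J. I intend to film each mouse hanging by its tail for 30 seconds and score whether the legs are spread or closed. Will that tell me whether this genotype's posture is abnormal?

I would worry about so short a test with L-MPZ heterozygotes. Their neuropathy is mild, and their legs tend to come together only after minutes, so half a minute would probably miss it. Thursday's mutants are homozygotes, though. They hold their hindlimbs closed from the beginning, while wild types spread theirs. That contrast falls well within my recording, and several more minutes would add stress without helping answer the question. I will keep the 30-second test, score the clips blind to genotype, and compare the two groups.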